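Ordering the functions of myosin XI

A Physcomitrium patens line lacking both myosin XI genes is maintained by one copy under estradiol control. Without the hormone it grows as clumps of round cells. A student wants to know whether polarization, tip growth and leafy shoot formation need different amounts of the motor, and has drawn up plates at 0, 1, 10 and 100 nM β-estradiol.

These plates could wrongly suggest that all three processes return together. In moss, the whole XVE/LexA rescue can unfold below 1 nM, with one doubling separating developmental states. Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Lines vary, so never declare a plateau or failure without that last plate. If it adds expression or rescue, titrate between 1 nM and 1 µM. Rank processes by the lowest dose that visibly restores each, because RT-qPCR may not separate low doses, and expression may level off below the two native genes combined.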